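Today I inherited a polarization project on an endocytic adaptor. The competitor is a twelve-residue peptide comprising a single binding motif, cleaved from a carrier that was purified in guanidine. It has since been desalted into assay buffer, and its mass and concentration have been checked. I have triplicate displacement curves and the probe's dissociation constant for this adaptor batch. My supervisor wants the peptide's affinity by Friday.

These curves arise as the peptide displaces the probe, which then tumbles faster and lowers the polarization. Could the guanidine have distorted them? That would concern me in a longer fragment whose local structure positions two separated motifs, since the arrangement might stay lost while the stronger motif kept binding. My peptide has just one short motif, so there is no such arrangement to lose. Remaking it natively would gain me nothing. I'll fit the usual competitive equilibrium model with the measured probe constant and report the affinity with its uncertainty.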